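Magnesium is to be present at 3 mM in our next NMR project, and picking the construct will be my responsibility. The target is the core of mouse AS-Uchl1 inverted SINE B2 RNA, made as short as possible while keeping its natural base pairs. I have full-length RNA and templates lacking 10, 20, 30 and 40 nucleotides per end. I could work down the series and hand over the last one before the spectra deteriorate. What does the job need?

I need a reference, since sharp peaks alone won't show that the pairing is native. I'll overlay each fragment's imino proton spectrum on the full-length RNA's, matching buffer, magnesium, temperature and concentration. Core peaks must survive, with no newcomers.

My stopping rule also has to go. Without magnesium, this RNA's core pairing breaks after 30 nucleotides come off each end, recovers with more 3′ trimming, and shows non-native signals one nucleotide later. I can't assume those boundaries carry over to 3 mM magnesium, but if the pattern does, stopping early would leave me with a needlessly long construct.

So I'll make all four, counting any residues added by transcription. For failures, I'll dilute to look for dimers, then shift each end independently in both directions. Wherever neighbours differ, I'll narrow the interval to single nucleotides.

Imino NOESY links adjacent pairs, so it will tell me whether lost peaks mark pairs I deleted or pairs I disturbed. I'll hand over the shortest fragment whose core NOESY agrees with the parent's in magnesium.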